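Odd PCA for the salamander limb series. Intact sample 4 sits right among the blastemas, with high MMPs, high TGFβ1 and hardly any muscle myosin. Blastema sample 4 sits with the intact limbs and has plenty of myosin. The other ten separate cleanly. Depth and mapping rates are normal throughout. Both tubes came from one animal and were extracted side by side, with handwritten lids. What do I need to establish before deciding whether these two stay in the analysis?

You need to establish whether this was a clean label swap, ideally with evidence independent of the expression differences you're testing. It very probably was, given two reciprocal profiles from tubes handled together. I'd check these in order:

1. Find where the switch could have happened. Compare the lids, extraction notes, index assignments, sample sheet and file names. Look at the recorded RNA yields too, since blastema usually gives more per milligram than intact limb. Photograph the lids before anyone discards them.

2. Confirm that each profile is pure. Build the PCA from the other ten and project these two onto it, then check further markers, such as muscle creatine kinase and troponins against Prrx1, Kazald1 and cell cycle genes. A swap gives a complete reversal, whereas mixing gives intermediate values. Excess stump could explain a muscular blastema, but hardly an intact limb without myosin.

3. Verify that both libraries belong to animal 4. SNPs called from the reads should match, provided your animals are genetically distinguishable. This excludes a wider mix-up, but cannot tell you which tissue was which.

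4. Test any retained material. Separately labeled tissue is best: re-extract it and run qPCR for a myosin and an MMP. Leftover RNA only tells you whether the switch preceded library preparation.

If records or retained tissue confirm the swap, relabel both, keep them and document the correction, leaving the raw files untouched. If either looks mixed, resequence from tissue or drop the pair.

If the reversal is clean but expression is your only evidence, I'd exclude both from the main analysis, since assigning labels by expression and then testing expression is circular. Five animals with paired samples still make a reasonable experiment, with animal included in the model. Report the relabeled version as a sensitivity analysis, and if the conclusions agree, little rests on the decision.

For the next extraction, printed labels on both lid and side are cheap insurance.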